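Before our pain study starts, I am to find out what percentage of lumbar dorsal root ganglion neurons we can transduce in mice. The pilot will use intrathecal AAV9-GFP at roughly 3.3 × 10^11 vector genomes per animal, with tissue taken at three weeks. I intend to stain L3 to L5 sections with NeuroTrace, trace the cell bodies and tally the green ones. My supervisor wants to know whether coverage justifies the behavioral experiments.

My tracing would let NeuroTrace decide who gets counted. Yet with this dose and route, some very bright GFP neurons in mouse ganglia carry no Nissl signal. Skipping them would understate coverage, though perhaps only slightly.

I'll still trace on NeuroTrace. Then I'll take the ganglia with the strongest expression, lower the exposure until GFP no longer hides nuclei, and hunt between the tracings for unstained green neurons with a visible nucleus. I'll compare green/total with (green + extras)/(total + extras).

If both support the same decision, the first stands. If the gap matters, I'll try the hunt throughout the pilot and show my supervisor both numbers, because a correction that adds only green cells is unvalidated and might flatter us.

For a pain study I also need to know about injury. This treatment leaves satellite glial nodules in place of some neurons, and recounting can't restore those. I'll have coded hematoxylin and eosin slides scored blind for nodules and mononuclear infiltrates. Any lesions will go into my summary, alongside coverage expressed among surviving neurons.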